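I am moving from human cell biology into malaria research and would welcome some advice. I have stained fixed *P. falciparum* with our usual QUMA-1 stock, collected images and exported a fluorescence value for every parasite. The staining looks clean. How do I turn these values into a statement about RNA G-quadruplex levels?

Ordinarily you would average those values and call them RNA signal, but here that would overcount. The selectivity you relied on in human cells apparently fails in fixed parasites, where much of the fluorescence is nuclear and depends on DNA. This is not yet well quantified, so test your own material. Before staining, expose stage-matched, permeabilised slides to RNases A and T1, DNase (around 0.12 U/µl), or buffer alone for 60 minutes at 37°C. Base your statement on fluorescence that survives DNase but disappears with RNase, and describe even that as candidate RNA quadruplexes.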